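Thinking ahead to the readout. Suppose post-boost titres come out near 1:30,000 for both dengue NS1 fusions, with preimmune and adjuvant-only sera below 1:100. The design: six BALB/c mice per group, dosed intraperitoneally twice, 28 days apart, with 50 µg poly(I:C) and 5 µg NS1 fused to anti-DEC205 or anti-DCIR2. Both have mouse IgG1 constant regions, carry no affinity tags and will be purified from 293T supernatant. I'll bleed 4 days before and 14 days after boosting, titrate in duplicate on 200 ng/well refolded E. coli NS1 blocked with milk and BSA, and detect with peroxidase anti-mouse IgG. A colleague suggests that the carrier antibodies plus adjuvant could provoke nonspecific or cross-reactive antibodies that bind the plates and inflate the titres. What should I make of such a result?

To inflate these titres, antibodies provoked by the carriers would have to bind something on the plate. Mouse IgG1 constant regions are essentially self, and any response to the variable regions has no reason to recognise NS1. There is no shared tag, and the immunogen and coating antigen come from different hosts, so their host-cell contaminants differ. Adjuvant-only sera below 1:100 show that poly(I:C) itself adds little background. Incidental polyreactive binding is generally weak and would hardly persist at 1:30,000, at least 300-fold beyond the controls.

Read the result as a strong, NS1-specific IgG response to both fusions, with no evident difference between the two targets.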